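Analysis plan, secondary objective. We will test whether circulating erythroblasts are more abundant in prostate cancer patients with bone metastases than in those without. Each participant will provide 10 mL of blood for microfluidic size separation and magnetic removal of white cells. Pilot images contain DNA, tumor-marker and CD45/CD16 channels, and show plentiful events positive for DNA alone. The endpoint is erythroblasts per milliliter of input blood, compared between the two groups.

Counting DNA-only events as erythroblasts is customary, but could inflate this endpoint severalfold because bare nuclei may predominate after this enrichment. We will therefore add concanavalin A, glycophorin A and CD41, setting the lectin threshold with intact cells and isolated nuclei. Among tumor-marker-negative events, lectin-positive, lineage-negative objects will be recorded as bare nuclei and checked for absent cytoplasm in brightfield. Only events positive for glycophorin A and below threshold for the other class stains will enter the endpoint. Expected proportions are poorly established, so we will measure them in every participant.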